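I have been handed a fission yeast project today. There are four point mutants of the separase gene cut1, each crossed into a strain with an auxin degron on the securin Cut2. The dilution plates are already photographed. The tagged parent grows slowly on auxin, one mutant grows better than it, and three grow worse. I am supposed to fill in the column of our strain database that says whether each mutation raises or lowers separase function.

My instinct is to mark the three sick ones as weak, since Cut1 depends on Cut2 to work. But that treats the degron as a null, and I have no evidence that it is. Securin is also an inhibitor. In budding yeast, partial depletion can make excess separase activity the thing that limits growth. If that happens here, all four of my entries would be backwards.

I cannot assume it carries over between species, so I need a change whose direction I already know. I will give the parent one extra copy of wild-type cut1 under its own promoter, make a matched empty-vector strain, and spot both with and without auxin, keeping the control sick but scorable. I will also blot for leftover Cut2.

If the extra copy hurts on auxin, my healthy mutant is probably the weak one, and the other three are candidates for increased activity, provided they grow normally without auxin. If it helps, that inverted reading is out. If it does nothing, the column stays blank. Any entry will describe function in cells, since I have not measured catalysis.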